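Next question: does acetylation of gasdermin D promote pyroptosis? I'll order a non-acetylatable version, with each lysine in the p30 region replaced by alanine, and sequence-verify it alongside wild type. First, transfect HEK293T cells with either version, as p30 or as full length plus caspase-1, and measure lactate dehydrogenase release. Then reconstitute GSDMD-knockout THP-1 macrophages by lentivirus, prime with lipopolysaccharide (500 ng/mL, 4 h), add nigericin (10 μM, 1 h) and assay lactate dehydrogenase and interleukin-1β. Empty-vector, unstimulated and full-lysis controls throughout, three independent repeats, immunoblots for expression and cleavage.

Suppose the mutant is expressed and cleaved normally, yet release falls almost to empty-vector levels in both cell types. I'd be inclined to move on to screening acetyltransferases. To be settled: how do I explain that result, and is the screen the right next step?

I'll start by counting what the mutation changes. The p30 fragment has about 275 residues, including roughly fifteen lysines. Replacing them all with alanine removes about fifteen positive charges per subunit, or over four hundred from a pore of around thirty subunits. Acetylation usually occupies a small fraction of any site, often a few percent or less, so I'd guess it removes less than one charge per molecule on average. My mutation is a far larger change than the one I want to test.

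Those charges matter. The fragment uses basic patches to bind acidic membrane lipids, and its side chains also support folding, oligomerisation and insertion. Losing just a few basic residues in the right patch can cripple it, so losing every lysine very probably will, regardless of acetylation. Alanine even shares acetylation's loss of charge, so this is hardly a stand-in for unacetylated lysine.

Do my controls separate these explanations? Normal expression and cleavage show that the fragment is produced, but say nothing about whether it can bind a membrane. Both cell types need the same pore, and both lactate dehydrogenase and interleukin-1β release depend on it here, so their agreement adds nothing on acetylation.

I'd therefore explain the result as a probable intrinsic pore-forming defect that leaves the role of acetylation unanswered, and I'd hold off on the screen. First I'd use mass spectrometry to see whether and where gasdermin D is acetylated in stimulated macrophages. Then I'd mutate those sites individually to arginine, which keeps the charge, with glutamine as an imperfect acetyl mimic. I'd also test purified, cleaved proteins for liposome binding and leakage, where unacetylated wild type should work and the alanine mutant should fail. A screen becomes worthwhile if an arginine mutant at a verified site works on liposomes but is impaired in cells.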